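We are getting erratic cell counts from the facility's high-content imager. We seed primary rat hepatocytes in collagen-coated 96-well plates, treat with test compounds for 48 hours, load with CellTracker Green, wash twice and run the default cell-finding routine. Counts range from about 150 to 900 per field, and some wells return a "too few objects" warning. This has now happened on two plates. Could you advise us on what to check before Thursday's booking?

The likeliest problem is that the default routine cannot separate touching hepatocytes with a cytoplasmic stain, so it merges them or rejects whole sheets as oversized. I would count nuclei on Thursday, adding Hoechst 33342 at 1 to 2 µg/mL for 15 to 20 minutes.

Before then, open saved images from high, low and flagged wells with the object outlines displayed, and check for these causes:

1. An intact monolayer with merged or missing outlines means segmentation has failed. Use nuclei as the primary objects, and since many hepatocytes are binucleate, either group close pairs or report nuclei per field.
2. Dim cells or bright canaliculi point to the dye. Hepatocytes export CellTracker Green, and your compounds may alter its retention. Counting nuclei avoids this too.
3. Bare patches mean cell loss or uneven seeding. Loss that follows dose suggests toxicity. If vehicle wells are affected, wash once gently, resuspend often while seeding and avoid edge wells.
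4. Blurred fields indicate autofocus failure, so check the plate definition and focus offset.

Bring a few spare vehicle wells to tune the settings, check three fields against manual counts, and acquire about nine fields per well. If you still have the earlier plates fixed, stain them with Hoechst and reimage. Otherwise, the green area in your saved images may provide a rough measure of coverage.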